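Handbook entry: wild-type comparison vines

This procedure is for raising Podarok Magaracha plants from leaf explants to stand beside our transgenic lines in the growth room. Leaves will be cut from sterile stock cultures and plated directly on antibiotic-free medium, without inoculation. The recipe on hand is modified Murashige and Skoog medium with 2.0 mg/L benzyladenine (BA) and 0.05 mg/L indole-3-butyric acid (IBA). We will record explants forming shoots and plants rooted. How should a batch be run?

Shoot counts in this procedure come from ordinary leaf cells regenerating in response to the medium. Any healthy shoot is useful. In a transformation, by contrast, a useful shoot must come from cells that have received the construct and survived selection.

That second case is where this recipe fails. After Agrobacterium inoculation and kanamycin selection, Podarok Magaracha on BA and IBA gives marker-positive callus but no transgenic plants, and we replace the IBA with about 0.4 mg/L indole-3-acetic acid. These controls meet neither bacteria nor antibiotics, and the recipe on hand regenerates most such explants after dark preculture.

1. Prepare the medium with 2.0 mg/L BA and 0.05 mg/L IBA. It is known to work on exactly this material, so no auxin comparison is needed.

2. Cut more explants than the number of vines required. Although most will form shoots, most of those shoot-bearing explants will not give an elongated shoot.

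3. Label the plates as wild type and keep them apart from transformation work. This prevents accidental inoculation or transfer onto kanamycin, to which they carry no resistance gene.

4. Give the explants the usual dark preculture before moving them into the light. This is the step to guard most carefully, because good regeneration depends on it.

5. Record the number of explants with shoots divided by the number plated. Enter it as untransformed regeneration, so that nobody takes it for a forecast of transgenic yield.

6. Allow shoots to elongate, then excise them and move them to the usual rooting medium. Note the source explant of each, so that every control vine can be traced.

7. Count rooted plants separately from regenerating explants, since only rooted plants can go to the growth room. If more controls are needed, start another batch on the same BA and IBA medium.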